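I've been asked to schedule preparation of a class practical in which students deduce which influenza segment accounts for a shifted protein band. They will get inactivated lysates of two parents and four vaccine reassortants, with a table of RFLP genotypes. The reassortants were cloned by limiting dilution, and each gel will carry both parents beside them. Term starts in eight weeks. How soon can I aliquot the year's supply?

Variation between student gels doesn't trouble me, since every gel has its own parental lanes. What makes me pause is that my answer key would rest on an indirect identification of material presumed to have one ancestor. If that presumption fails, splitting the batch copies the error into every tube.

A lysate containing both versions of the relevant protein could give a doublet, and a substitution could move a band away from either parent's position. Students reasoning correctly from my table might then reject the right segment.

Neither possibility is far-fetched. A reassortant can come through limiting dilution and RFLP with both parental copies of a segment, abundant enough for routine sequencing to show, probably because it never had a single founder. Such stocks frequently differ from the parental sequences as well.

So aliquoting waits. In the first fortnight I'll have all eight segments sequenced from the intended passages and our parents, and check the traces for overlapping alleles and new changes. In the next three weeks I'll have the stocks plaque-purified again, with several subclones of each genotyped and run on a gel. If the shift follows one segment throughout, I'll aliquot lysates from those verified preparations in week six.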